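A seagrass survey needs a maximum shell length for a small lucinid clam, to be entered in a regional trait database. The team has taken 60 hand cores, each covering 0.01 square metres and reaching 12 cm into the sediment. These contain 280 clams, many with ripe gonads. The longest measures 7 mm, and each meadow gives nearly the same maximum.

Consider how a large clam would enter these data. It must lie both beneath a corer and within its reach. If such clams are scattered randomly at density D, and a fraction p live within reach, cores of total area A catch DpA on average. The chance of catching none is exp(−DpA). Setting this to 0.05 gives the 95% upper limit:

D ≈ 3/(pA).

Here A is 0.6 square metres, so five large clams per square metre remain possible even when p is 1. Clumping loosens the limit. As p approaches zero, the limit disappears, however many meadows agree. Ripeness cannot restore it, because growth can continue after maturity.

The remedy is therefore to raise both p and A. Dig broad, deep pits, sieve the layers separately, and compare lengths by gear and depth. Confirm the identity of bigger shells by prodissoconch or DNA, and plot proportions against length to see whether shape stabilises.

An unchanged maximum would support small size. Meanwhile, enter "7 mm observed in shallow cores; full-grown size unconfirmed." The formula does not show that larger clams exist.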